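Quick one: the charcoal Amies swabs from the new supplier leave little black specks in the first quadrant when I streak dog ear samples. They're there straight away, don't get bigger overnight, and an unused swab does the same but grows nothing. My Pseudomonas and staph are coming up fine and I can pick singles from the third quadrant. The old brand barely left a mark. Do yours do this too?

That's normal for charcoal Amies swabs, and nothing is wrong. The specks are particles of charcoal carried over from the transport medium. They're there before incubation, they don't enlarge, and your unused swab leaves them without growing anything, so you've already done the check that matters.

Brands differ in how fine the charcoal is, how soft the gel is and how much clings to the tip, which would explain why the old ones barely left a mark. The charcoal is there to mop up substances that inhibit bacteria, and it does no harm on the plate. With your Pseudomonas and staph growing well and singles in the third quadrant, I'd carry on using them.

If the specks get in the way, roll the swab over a small patch at the edge of the plate and streak out from there with a sterile loop. Charcoal also shows up in smears as irregular black debris, so ask for a separate plain swab or a slide made in the consulting room when you want ear cytology. It's worth telling anyone else who reads the plates, so that they don't mistake the specks for tiny colonies.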